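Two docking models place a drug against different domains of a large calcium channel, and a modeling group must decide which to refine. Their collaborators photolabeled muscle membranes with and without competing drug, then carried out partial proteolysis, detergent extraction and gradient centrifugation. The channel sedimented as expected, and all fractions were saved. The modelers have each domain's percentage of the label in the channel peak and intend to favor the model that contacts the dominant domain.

The usual approach treats peak percentages as whole-channel percentages, which assumes that every labeled domain stayed attached. Sedimentation cannot establish that. At fixed shape and density it scales roughly as mass^(2/3), so shedding a tenth of the mass costs only about 7% in speed.

Label is attached first, cleavage divides it among fragments, and the gradient sorts those fragments. Let T be the channel's total competable label and f the fraction on shed regions. The peak contains T(1 − f). A retained domain carrying L therefore shows the share p = L/[T(1 − f)], and its true share is p(1 − f). A fully shed domain scores zero, however heavily labeled, so the right model could be rejected.

The peak cannot supply f. Run all fractions and the pellet on gels, and identify competable bands by mass spectrometry, because other drug-binding proteins may accompany shed pieces. Sum each channel fragment's competable signal, corrected for the proportion loaded. Compare the total with undigested channel, and the pattern with an unfractionated digest of labeled, purified channel.

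Shedding has little direct evidence, and f may prove negligible. Judge the models against the completed map, allowing for crosslinking efficiency and for both domains lining one pocket.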